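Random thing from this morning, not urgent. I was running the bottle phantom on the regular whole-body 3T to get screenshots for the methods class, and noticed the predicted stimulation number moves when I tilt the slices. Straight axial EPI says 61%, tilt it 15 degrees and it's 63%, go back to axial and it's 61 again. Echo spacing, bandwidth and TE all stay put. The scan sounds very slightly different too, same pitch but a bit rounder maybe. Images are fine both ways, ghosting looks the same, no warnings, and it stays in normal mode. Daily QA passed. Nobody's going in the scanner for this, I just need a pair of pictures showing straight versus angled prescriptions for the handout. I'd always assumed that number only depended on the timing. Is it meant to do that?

Yes, it's meant to do that, and a move from 61% to 63% is entirely ordinary. The prediction depends on which physical gradient coils do the work, as well as on the timing.

With straight axial slices, readout, phase encoding and slice selection each use one coil. When you tilt the slices, at least two of those jobs get shared between coils. Each coil induces a different electric field pattern in the body and has its own stimulation threshold, so the combined figure shifts even though the timing is identical. It can go up or down, depending on the direction of the tilt.

The sound changes for a similar reason. The pitch is set mainly by the echo spacing, which stayed put, while each coil vibrates a little differently, so a new mixture gives a slightly different tone.

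Go ahead and take your screenshots. A bottle can look much the same at both angles, so show the slice outlines on a localizer where you see the stack edge on. If you leave the two percentages visible, you get a nice extra teaching point for the handout.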